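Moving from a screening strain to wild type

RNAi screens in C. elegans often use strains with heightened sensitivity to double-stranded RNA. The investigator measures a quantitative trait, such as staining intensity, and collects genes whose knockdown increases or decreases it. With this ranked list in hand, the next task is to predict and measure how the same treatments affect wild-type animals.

Treating the sensitive strain as an amplifier explains why many hits fade, but misses the few that may reverse strongly. Forecast these as their own class. Deeper depletion may change a gene's effect, or silencing may reach neurons with opposing roles. Both explanations remain unproven, and the frequency is uncertain.

Retest the strains together, two-sided, calculating log2(knockdown / same-strain empty vector). Independently repeat hits whose confidence intervals lie on opposite sides of zero. Then dilute the RNAi bacteria in the sensitive strain. A switch to the wild-type direction suggests depth. Failing that, compare intestinal with neuronal knockdown.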